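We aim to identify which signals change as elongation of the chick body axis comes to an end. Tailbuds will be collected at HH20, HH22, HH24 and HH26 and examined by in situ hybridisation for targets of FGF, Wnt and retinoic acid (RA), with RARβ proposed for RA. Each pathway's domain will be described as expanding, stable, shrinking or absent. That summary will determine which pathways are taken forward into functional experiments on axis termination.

The RA entry will be based on Crabp2. In the late chick tailbud, RARβ staining is faint despite ongoing signalling. Crabp2 gives a distinct pattern that is reduced in most specimens by inhibiting RA receptors or synthesis. Scoring RARβ alone could remove an active pathway from the shortlist and misdirect every later experiment.

What accounts for the difference? The genes' differently spaced response elements might recruit different receptor combinations, or tailbud RA might be low and Crabp2 merely more detectable. The explanation is unsettled, but the choice of probe is the same in both cases.

1. **Staining.** All four stages will be hybridised for Crabp2 in parallel. RARβ will be retained for the trunk neural tube, but good staining there will not be taken as evidence of its sensitivity in the tailbud.

2. **Scoring.** Mesoderm progenitors, chordoneural hinge and distal notochord will be recorded separately. We expect progenitor staining without hinge staining at HH20 and HH22, extension into the neural hinge by HH24, and a few positive notochord cells by HH26. Because RA dependence is not established for those two later sites individually, they will be reported as changes in expression.

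3. **Verification.** Any extension to other stages or tissues will include matched explants given vehicle or the receptor antagonists LG100815 and LG101208, combined at 5 µM, initially for 24 hours. Both groups will be stained together, and reduced Crabp2 will indicate active signalling.

4. **Comparison.** Crabp2 domains will be aligned with the FGF and Wnt target domains at each stage. The comparison will concern position and timing, as staining does not measure RA concentration.

5. **Selection.** Weak RARβ will never be grounds for entering RA as absent. If Crabp2 marks the mesoderm progenitors as elongation ends, RA will be listed as active there and carried into the functional experiments.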